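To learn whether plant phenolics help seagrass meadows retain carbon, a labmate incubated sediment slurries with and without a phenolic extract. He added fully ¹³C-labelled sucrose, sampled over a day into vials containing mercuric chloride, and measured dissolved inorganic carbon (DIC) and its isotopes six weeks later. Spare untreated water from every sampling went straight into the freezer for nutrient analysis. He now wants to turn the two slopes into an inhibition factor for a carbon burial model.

The vials spent six weeks holding whatever labelled sucrose the slurries had not used, and inhibited slurries would have left the most. Cells can remain active despite a heavy mercury dose. If they respired that sucrose in the late vials, the phenolic slope would be too steep and the model would understate inhibition. Extra label in early vials would instead lower a slope. Taking a ratio does not cancel these errors, and autoclaved controls would not expose them.

His freezer samples let him check before he calculates anything for the model.

1. Measure labelled and native sucrose in each frozen sample by gas chromatography–mass spectrometry, with standards of matching salinity. Call the initial labelled concentration S₀ and each later one Sₜ.
2. From the acidified vials' readings, compute E = [DIC] × (sample ¹³C atom fraction − natural atom fraction). It should be near zero at the start.
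3. Compare each E with 12 × (S₀ − Sₜ), which is all the ¹³C that the vanished sucrose could supply. This is the deciding step. Remove vials that exceed it by more than the combined measurement error, and list the removals by treatment and time.
4. Keep vials below the limit, since biomass and fermentation products take up some carbon. That gap also means small artefacts can go unnoticed.
5. Refit against time, correcting for withdrawn volume, headspace CO₂ and slurry dilution. Divide each slope by the labelled fraction of its sucrose pool.
6. Calculate inhibition as 1 − (rate with phenolics ÷ rate without), and carry its uncertainty into the model. If too few vials remain to define a slope, repeat the incubation.

How often fixation fails is not established. Before any repeat, he should spike poisoned water from a live slurry with label and compare immediate readings with readings after six weeks. A rise in E calls for better fixation or shorter storage.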